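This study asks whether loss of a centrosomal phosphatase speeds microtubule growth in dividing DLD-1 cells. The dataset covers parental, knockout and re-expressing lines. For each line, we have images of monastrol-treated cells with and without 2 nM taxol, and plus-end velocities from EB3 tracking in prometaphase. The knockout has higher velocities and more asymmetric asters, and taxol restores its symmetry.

**Analysis plan**

Rescued asymmetry leaves direction open when it stands alone, since losing an assembly promoter can also produce it. Here, prometaphase velocities supply the direction, so the conventional interpretation applies.

We will compare velocities across the three lines, treating independent cultures as replicates. We will then compare asymmetric fractions with and without taxol and present them as corroboration of faster growth in the knockout. No further assay is required.

Because the relationship between these readouts differs among laboratories, we will check that both return towards parental values upon re-expression.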